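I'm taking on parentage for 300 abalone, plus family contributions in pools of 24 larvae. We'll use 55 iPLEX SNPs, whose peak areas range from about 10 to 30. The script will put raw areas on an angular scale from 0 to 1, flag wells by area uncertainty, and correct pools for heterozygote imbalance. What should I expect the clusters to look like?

For every homozygote, one of my two inputs ought to be nothing. A small positive error in such an input pushes the result inward, and further when the real signal is weak. iPLEX often supplies that error, probably from its baseline. A stray area of 2 would move me 0.04 beside a peak of 30, but 0.13 beside 10. So I expect homozygotes smeared toward the heterozygotes, blurring parentage and crediting pools with alleles they lack.

I'll change the script to subtract each uncertainty from its area first, discard totals below about 3, and zero leftover negatives. Plots should then show tighter homozygotes and much the same heterozygotes. Since homozygotes may still sit well inside 0 and 1, I'll replace the heterozygote correction with interpolation through all three genotype means, set to 0, 0.5 and 1.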